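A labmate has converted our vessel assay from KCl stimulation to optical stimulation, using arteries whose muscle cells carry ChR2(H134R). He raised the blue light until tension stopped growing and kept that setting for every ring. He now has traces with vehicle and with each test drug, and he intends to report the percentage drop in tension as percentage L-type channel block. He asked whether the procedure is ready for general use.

It is not ready, because the top of the light-response curve is where force depends least on L-type channels. Strongly activated ChR2 seems to supply calcium directly, so most of the contraction can survive complete block. That explanation rests on drug effects, but he can check the bypass by adding nifedipine at his current setting.

He needs two light-response curves, one untreated and one in 1 µM nifedipine, after confirming that this dose nearly eliminates the KCl response. Each should cover 0.01 to 7 mW/mm², measured at the vessel, with many points under 0.2 and about seven minutes per exposure. At each intensity, he should divide the fitted tension in nifedipine by the fitted untreated tension. The brightest light that leaves no more than 5% is his upper limit.

The drugs then need retesting on fresh rings below that limit, despite the smaller contractions, with nifedipine alongside. Anything above 0.1 mW/mm² also requires an intracellular pH check, since ChR2 passes protons and can make cells alkaline. Hits still need calcium current recordings, because drugs acting elsewhere can weaken dim-light contractions too.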